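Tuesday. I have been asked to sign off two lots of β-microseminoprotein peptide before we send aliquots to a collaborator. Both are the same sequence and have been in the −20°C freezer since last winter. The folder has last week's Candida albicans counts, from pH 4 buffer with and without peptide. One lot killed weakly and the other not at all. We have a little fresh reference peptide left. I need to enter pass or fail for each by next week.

I can't fail either on those counts. Calcium inhibits this peptide, and any picked up in storage would travel into the assay with it, whatever our buffer recipe says. That cause is only probable, but I can check whether EDTA brings the killing back.

I'll premix each lot with EDTA at 25 µM apiece, and treat the reference likewise to set my pass mark. EDTA might hurt the yeast, so it needs tubes of its own. Plain peptide and plain buffer complete the set. Everything goes in triplicate at equal volume, with about 10,000 cells in low-salt pH 4 buffer, for four hours at 37°C.

My deciding number is 100 × (1 − premix colonies / EDTA-only colonies). If killing returns, 0.5 mM calcium chloride should cancel it, while 0.5 mM magnesium chloride should not. If it doesn't return, I'll double the EDTA, control included. I'll write "fail" only for repeated negatives with a working reference and harmless EDTA.

I must also ask whether our collaborator can tolerate a chelator. If not, the plain-peptide result governs what we ship.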